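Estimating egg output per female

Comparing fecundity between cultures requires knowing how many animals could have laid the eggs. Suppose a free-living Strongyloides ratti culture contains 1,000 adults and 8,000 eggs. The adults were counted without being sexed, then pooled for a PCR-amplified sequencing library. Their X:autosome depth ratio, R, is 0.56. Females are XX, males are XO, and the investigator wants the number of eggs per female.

The answer depends chiefly on the ratio that females alone would give, called b. Taking b as 1 implies 88% males, leaving 120 females with about 67 eggs each. Yet amplification can leave S. ratti females nearly a third short of X coverage, enough to suggest a male majority where no males exist. The shortfall is ascribed to PCR bias against an X about two percentage points lower in GC, although mapping problems may contribute.

Determine b by sequencing replicate samples of known females under the pool's conditions, including DNA amount, polymerase, cycle number, platform and read filters. Do not simply borrow a value, as the evidence is slight and differs from one laboratory to another.

Next calculate the male fraction, m = 2(1 − R/b). Multiply the adult count by 1 − m, and divide the egg count by that product. If b is 0.70, then m is 0.40, and 600 females average about 13 eggs each. Skipping calibration would have inflated fecundity fivefold.

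Carry the variation among controls through to the final estimate. The calculation also assumes equal DNA per animal, which deserves checking when females carry eggs.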